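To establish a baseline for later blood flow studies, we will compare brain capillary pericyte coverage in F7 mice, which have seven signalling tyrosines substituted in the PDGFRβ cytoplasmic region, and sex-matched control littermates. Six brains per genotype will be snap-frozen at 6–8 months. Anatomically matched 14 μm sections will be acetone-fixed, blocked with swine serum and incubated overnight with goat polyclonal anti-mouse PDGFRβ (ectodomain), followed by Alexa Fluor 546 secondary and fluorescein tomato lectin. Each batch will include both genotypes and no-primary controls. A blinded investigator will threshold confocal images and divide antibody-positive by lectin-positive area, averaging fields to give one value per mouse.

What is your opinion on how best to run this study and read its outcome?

The feature that deserves thought is that pericytes are identified by the very protein that is mutated. If F7 receptor stained poorly, surviving pericytes could fall below threshold and be scored as missing. That would require either impaired antibody recognition or substantially less receptor per cell.

Recognition should be unaffected. The substitutions are cytoplasmic, whereas the polyclonal antibody binds multiple epitopes on the unchanged ectodomain. A large fall in abundance is also unlikely. These mutations remove signalling docking sites from a full-length receptor expressed from its own locus, and weaker signalling would, if anything, tend to slow its ligand-driven degradation. The endpoint is also area above threshold for an abundant protein, so modest differences in brightness should mainly affect the edges of processes. The marker is a reasonable choice here.

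The rest of the design is sound. Littermates and matched anatomy limit biological variation, mixed batches spread staining variation across genotypes, and the mouse is correctly treated as the experimental unit. Keep acquisition settings, stack depth and the thresholding rule identical between groups. Select fields in the lectin channel, and restrict analysis to capillaries using a preset diameter limit, such as 6 μm. Roughly five fields in each of several non-adjacent sections per region should give a stable mean. Plot all six values per genotype, report the difference with its confidence interval, and give lectin-positive area alongside it, since capillary density will matter for the blood flow work.

I would run the study as planned. Because PDGFRβ signalling supports pericyte recruitment and maintenance, expect a lower ratio in F7 mice, and read that result as reduced pericyte coverage of brain capillaries.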